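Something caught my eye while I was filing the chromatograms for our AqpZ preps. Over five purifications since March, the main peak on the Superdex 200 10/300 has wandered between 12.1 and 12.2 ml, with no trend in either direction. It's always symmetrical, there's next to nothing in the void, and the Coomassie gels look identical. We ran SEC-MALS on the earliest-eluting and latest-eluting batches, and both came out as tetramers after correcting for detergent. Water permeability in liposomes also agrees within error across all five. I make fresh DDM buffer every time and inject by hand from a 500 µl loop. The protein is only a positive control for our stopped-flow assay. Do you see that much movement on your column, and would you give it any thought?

That much movement is normal for a Superdex 200 10/300, and I wouldn't give it any more thought. A spread of 0.1 ml is about 0.4% of the bed volume, and ordinary handling easily accounts for it:

- With manual injection from a 500 µl loop, differences in how much you load shift the peak slightly.
- Fresh DDM buffer and varying amounts of co-purified lipid can change the size of the detergent belt a little.
- Temperature and the condition of the column vary over several months.

You have also already done the checks that would reveal a real difference. The two extreme batches are both tetramers by SEC-MALS, the peaks are symmetrical with almost no aggregate, and all five preps move water equally well, which is what matters for a stopped-flow positive control.

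I'd write 12.1 to 12.2 ml in the protocol as the typical elution volume and file one trace as a reference to overlay on future preps. It would only deserve another look if you saw a steady drift over several tenths of a millilitre, a new shoulder, a growing void peak or a drop in permeability. As things stand, keep making it the same way and use any of the five batches.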